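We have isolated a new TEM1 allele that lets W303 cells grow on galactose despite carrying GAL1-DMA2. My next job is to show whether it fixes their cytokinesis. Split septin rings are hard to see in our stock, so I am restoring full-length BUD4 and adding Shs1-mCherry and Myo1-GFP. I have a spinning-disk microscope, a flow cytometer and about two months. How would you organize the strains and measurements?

Most people would use the repaired strains throughout, or pair their movies with cytometry from the old stocks. The first can understate suppression, and the second can suggest a complete rescue that the filmed cells never achieve. With excess Dma2, TEM1-Q79L restores septin clearance and proliferation whichever BUD4 allele is present, yet restores division by cytometry only with the native truncation. Your most important decision is therefore to vary BUD4.

1. Make eight strains with identical markers: control, GAL1-DMA2, your allele alone and the combination, each with repaired and native BUD4. Do not use a deletion in place of the truncation, because deletion alone lets most DMA2-overexpressing cells clear their septins.

2. Arrest all eight in G1, add galactose 30 minutes before release and sample DNA content into the second cycle. Returning 1C cells indicate division, and a growing 4C peak indicates replication without separation.

3. Spot all eight with and without galactose. Inspect uninduced cultures too, since full-length BUD4 can harm some sensitized strains before induction. Colonies establish proliferation but cannot establish timely division.

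4. Film the four repaired strains roughly every two minutes, along with at least the truncated GAL1-DMA2 and combined strains.

5. Record each collar as split, cleared or persistent, since rescued cells often lose septins without making two rings. Record constriction independently, expecting it four to five minutes after normal splitting. Use rebudding to tell failed cytokinesis from mitotic arrest.

6. Verify the unsuppressed defect in each background, assemble that background's readouts, and only then compare the two. Constriction without 1C recovery points to trouble in septation or separation.

Report clearance, constriction, division and growth for each BUD4 allele. The mechanism of the dependence is unknown, and some suppressors work despite full-length Bud4, so only this comparison will tell you how yours behaves.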